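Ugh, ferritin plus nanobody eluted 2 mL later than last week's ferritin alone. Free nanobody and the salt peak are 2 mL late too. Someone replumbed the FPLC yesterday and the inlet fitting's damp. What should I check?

Your best bet is a leak at that damp fitting. If some flow escapes before the column, the system counts buffer that never passed through it, so everything looks late. Extra tubing volume is the other candidate, especially as all three peaks moved equally, whereas a steady leak delays later peaks more.

1. Stop the flow and remake the fitting with squarely cut, fully seated tubing, replacing the ferrule if worn. Check it with dry tissue under flow.
2. Weigh the outlet flow for five minutes. At 0.5 mL/min, expect 2.5 g. If it's short, check other joints and purge the pump.
3. If delivery is correct, look for added or wider tubing, or a mixer between injector and detector.

Then rerun ferritin alone and the mixture back to back before judging binding.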